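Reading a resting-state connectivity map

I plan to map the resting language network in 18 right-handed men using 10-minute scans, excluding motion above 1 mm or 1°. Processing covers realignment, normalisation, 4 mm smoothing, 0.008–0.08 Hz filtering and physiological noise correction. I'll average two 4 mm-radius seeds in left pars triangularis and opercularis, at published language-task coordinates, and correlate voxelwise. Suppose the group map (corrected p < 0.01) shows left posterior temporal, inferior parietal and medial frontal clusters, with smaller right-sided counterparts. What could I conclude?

Let's walk through what each step does besides its intended job. Realignment leaves some motion-related signal behind, and filtering can spread a brief jolt across neighbouring volumes. Breathing also has slow effects within our passband. To explain this map, though, those residuals would have to pick out separate temporal, parietal and medial frontal regions, preferentially on the left. With motion exclusion and physiological correction, that is unlikely, since such artefacts tend to be widespread or concentrated near edges and vessels.

Normalisation and smoothing mix neighbouring tissue, and published coordinates will fit individuals imperfectly. Averaging the two seeds also blends any differences between triangularis and opercularis. We may therefore include some adjacent control-network signal, particularly in the parietal and medial frontal clusters. But 4 mm smoothing cannot create correlations several centimetres away, and the posterior temporal cluster fits language cortex well.

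Finally, we chose left-sided seeds, which tend to favour their own hemisphere, and thresholding can exaggerate differences in cluster size. That would matter if we wanted to quantify dominance, for which we would compare mirrored seeds directly. It doesn't undermine the network we have located.

We can conclude that, in these right-handed men at rest, slow BOLD fluctuations in Broca's area correlate with those in posterior temporal, inferior parietal and medial frontal cortex, with less extensive right-sided involvement. This is the expected, left-weighted resting language network, and the plan is suitable for mapping it. The finding describes group-level functional connectivity, without establishing direct anatomical connections or direction of influence.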